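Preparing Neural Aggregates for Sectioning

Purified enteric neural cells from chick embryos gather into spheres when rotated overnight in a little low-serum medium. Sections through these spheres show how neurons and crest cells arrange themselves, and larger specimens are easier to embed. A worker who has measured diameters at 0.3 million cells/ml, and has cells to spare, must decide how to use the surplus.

Keep the density unchanged and fill more tubes. Concentrating the suspension increases collisions, yet above roughly 0.5 million cells/ml it is likely to yield smaller spheres in disproportionately large numbers. One untested explanation is that many clusters start together, use up the free cells and then fuse poorly. For larger specimens, try extending rotation towards 48 hours, keeping the time equal across samples. Because this expectation rests on limited evidence from quail, compare diameters and total counts at 0.3 and 1.0 million cells/ml before relying on it in chick.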